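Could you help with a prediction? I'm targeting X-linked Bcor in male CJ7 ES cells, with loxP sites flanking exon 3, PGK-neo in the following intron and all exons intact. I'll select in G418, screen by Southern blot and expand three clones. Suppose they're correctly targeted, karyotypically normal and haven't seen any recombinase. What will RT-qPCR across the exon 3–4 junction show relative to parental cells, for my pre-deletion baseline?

Expect less exon 3–4 product than in the parental cells, possibly much less. The size of the drop has to be measured, and some insertions are tolerated, but these clones cannot be assumed to give a wild-type baseline.

With every exon intact, the question is whether the cassette can interfere from inside an intron, and it can. PGK-neo carries cryptic splice sites and a polyadenylation signal, and it can disrupt host transcripts in either orientation. Any transcript that splices from exon 3 into neo, or ends there, lacks the junction you are measuring. Your male cells have only one Bcor copy, so no second allele cushions the loss. Correct Southern bands and a normal karyotype would reveal none of this.

Remove the cassette before taking your baseline, ideally by flanking it with FRT sites and transiently expressing Flp. Then confirm that Bcor RNA and protein match parental levels, and use those cells as your pre-deletion control. RT-PCR from exon 3 into neo would identify fusion transcripts in the original clones.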